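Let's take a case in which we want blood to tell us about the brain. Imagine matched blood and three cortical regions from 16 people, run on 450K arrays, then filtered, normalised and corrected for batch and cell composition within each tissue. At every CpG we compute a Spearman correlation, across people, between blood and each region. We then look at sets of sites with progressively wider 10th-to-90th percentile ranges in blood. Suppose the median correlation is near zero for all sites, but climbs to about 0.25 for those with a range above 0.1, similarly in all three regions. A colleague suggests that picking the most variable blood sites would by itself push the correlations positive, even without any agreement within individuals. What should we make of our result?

A Spearman correlation asks whether people fall in the same order in two tissues. Our filter uses only the spread of blood values, which stays the same however we shuffle the donors' labels. If blood and brain were unrelated, the selected sites would be as likely to correlate negatively as positively. With 16 people, individual correlations would scatter widely, with a standard deviation of about 0.26, but they would still centre on zero. For selection alone to shift them, it would have to use information about the pairing, and ours uses none.

We can therefore read the rise to 0.25 as real agreement within individuals. Most CpGs barely differ between people, so their ranks are largely noise, whereas variable sites let shared influences, including genotype, show through. The similar result in all three regions fits this, although they share donors and are not independent replications. We conclude that variable blood sites carry some information about cortical methylation, with agreement at a typical site too modest for blood to predict one person's brain value well.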